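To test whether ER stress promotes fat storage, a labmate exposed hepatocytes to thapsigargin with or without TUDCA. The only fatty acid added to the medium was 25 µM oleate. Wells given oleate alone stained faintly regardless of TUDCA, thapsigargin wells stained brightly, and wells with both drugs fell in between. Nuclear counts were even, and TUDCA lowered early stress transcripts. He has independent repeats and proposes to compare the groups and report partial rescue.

Compare lipid per cell with and without TUDCA as he proposes, treating each independent experiment as a replicate. Chaperone rescue can be hidden when abundant palmitate pushes steatosis toward its maximum and fatty acids supply much of the signal themselves. His medium has no added palmitate, and the faint oleate controls show that thapsigargin accounts for most of the staining. A palmitate titration is therefore unnecessary for this question. If the reduction holds across repeats, he can report support for an ER stress contribution under these conditions, acknowledging that TUDCA has other actions.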